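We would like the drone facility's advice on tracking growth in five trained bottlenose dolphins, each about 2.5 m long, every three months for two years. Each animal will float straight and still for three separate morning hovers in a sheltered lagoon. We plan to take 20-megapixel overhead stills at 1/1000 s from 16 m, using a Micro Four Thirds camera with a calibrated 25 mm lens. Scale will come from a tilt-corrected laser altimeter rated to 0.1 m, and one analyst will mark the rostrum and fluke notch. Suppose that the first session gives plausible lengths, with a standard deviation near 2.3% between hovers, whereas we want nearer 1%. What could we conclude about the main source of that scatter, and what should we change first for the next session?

I first want the scatter in physical units: 0.023 × 2.5 m is about 58 mm. A sensor 17.3 mm wide with roughly 5,200 pixels gives (17.3/5,200) × (16,000/25) ≈ 2.1 mm per pixel, so that is 58/2.1 ≈ 28 pixels. I doubt one analyst misses clear landmarks by so much. Blur should be negligible at 1/1000 s, and lens calibration and tilt are already handled.

The altimeter seems innocent too, since 0.1/16 is only about 0.6%. That tempts me to blame posture, but these animals float straight and still, and even a 10° pitch shortens them by only 1 − cos 10° ≈ 1.5%. Ripples could displace the image of a submerged fluke notch, although shelter and shallow immersion should limit that.

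Have I cleared the altimeter too quickly, though? Its rating probably describes a solid, diffusely reflecting target. Calm water can reflect the beam away or let it return from below the surface, so the instrument could pass a check on land and still wander over the lagoon. It would take 0.023 × 16 ≈ 0.37 m of scatter to explain everything, and plausible average lengths would not exclude that. Flying lower for more pixels could then make matters worse.

So I cannot identify the source from that standard deviation alone. Ranging over water is my leading suspect, with only moderate confidence.

I would first change the source of scale: float a rigid bar of known length, about 2 to 3 m, beside the dolphin in every frame, keeping everything else the same. Calculate each length from both the bar and the altimeter. I expect the bar to bring you nearer 1%. If its altimeter-derived length instead holds steady while the dolphins' lengths scatter, the cause lies in posture or landmark visibility.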